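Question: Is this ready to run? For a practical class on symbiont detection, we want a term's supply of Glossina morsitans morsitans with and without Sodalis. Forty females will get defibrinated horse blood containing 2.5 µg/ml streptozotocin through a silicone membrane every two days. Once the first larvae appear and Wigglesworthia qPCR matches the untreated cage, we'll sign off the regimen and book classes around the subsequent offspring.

Best answer: Look at what your sign-off measures: one early success and the survival of one essential microbe. You are using these to promise months of breeding. Wherever a medicine can hurt the recipient independently of its microbes, and the harm takes time to show, both tests can be passed by an animal that will never reproduce again. Your first larvae and your qPCR would give just that false assurance, leaving the later classes without cleared flies.

The plan needs changing. Modest as 2.5 µg/ml sounds, it lies within the range, extending to 20 µg/ml, at which tsetse ovaries atrophy and larvae stop after the first cycle. Since Wigglesworthia is not depleted, the drug is probably acting on the fly directly. The exact threshold is unknown, so don't just shave a little off.

Use 0.5 µg/ml at every feed from emergence onwards, which allows continued breeding and still produces Sodalis-free offspring. Move your sign-off to the end of the second cycle at the earliest, and require larvae per surviving female to keep pace with the untreated cage. Retain the first pupae along with the rest. Once qPCR and culture identify cleared cohorts, intercross them without antibiotic, confirm the next generation, and recheck fortnightly during term.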